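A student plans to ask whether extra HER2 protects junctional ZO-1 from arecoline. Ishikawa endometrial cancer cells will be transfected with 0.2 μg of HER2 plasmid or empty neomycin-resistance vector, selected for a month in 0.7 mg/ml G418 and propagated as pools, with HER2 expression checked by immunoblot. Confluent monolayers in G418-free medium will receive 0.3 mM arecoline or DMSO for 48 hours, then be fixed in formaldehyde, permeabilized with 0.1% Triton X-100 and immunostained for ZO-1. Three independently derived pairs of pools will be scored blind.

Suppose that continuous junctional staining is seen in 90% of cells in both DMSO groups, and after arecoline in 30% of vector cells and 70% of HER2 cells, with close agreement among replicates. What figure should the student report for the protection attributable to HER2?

If I follow one of these cells, it takes up plasmid, survives a month in G418 while most of its neighbours die, and leaves descendants that build junctions in antibiotic-free medium. I wonder whether that history alone could alter ZO-1 or its sensitivity to arecoline. It could, but the vector cells share the same history. To explain the gap, selection would have to favour resistant cells by chance in the HER2 arm three separate times, even though pooling averages over integration sites. With close replicate agreement and identical 90% baselines, I find that implausible.

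Next the cell spends 48 hours in arecoline without G418. Is it still overexpressing HER2 at the end? After a month of selection the construct should be integrated, and two days at confluence offer little opportunity for silencing or overgrowth by nonexpressers. Any resistant cells lacking extra HER2 would tend to dilute the protection. Formaldehyde then fixes ZO-1 in place before Triton arrives, so the staining should reflect the state the cell had reached under treatment.

That leaves me with the arithmetic. Vector cells fall from 90% to 30%, a loss of 60 percentage points, while HER2 cells fall from 90% to 70%, a loss of 20. The vector comparison already accounts for transfection and selection, so I have nothing further to subtract.

I would report 40 percentage points of protection attributable to HER2 overexpression, equivalent to preventing two-thirds, or about 67%, of the arecoline-induced loss of continuous junctional ZO-1 staining at 0.3 mM over 48 hours.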